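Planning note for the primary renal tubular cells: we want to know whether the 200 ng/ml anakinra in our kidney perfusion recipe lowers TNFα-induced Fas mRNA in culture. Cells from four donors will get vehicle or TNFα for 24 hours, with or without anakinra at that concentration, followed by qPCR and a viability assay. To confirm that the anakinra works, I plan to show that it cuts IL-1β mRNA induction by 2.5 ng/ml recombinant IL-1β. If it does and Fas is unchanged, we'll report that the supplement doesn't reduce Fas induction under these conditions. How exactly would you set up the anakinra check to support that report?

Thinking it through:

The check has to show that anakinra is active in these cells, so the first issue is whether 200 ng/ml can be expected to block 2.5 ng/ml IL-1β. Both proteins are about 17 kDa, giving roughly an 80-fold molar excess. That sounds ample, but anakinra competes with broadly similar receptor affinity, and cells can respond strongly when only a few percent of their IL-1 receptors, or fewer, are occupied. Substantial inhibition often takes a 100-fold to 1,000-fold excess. So some signaling may remain, but an activity check needs only a clear reduction, and the planned wells will show that directly.

Would leftover signaling undermine the Fas result? Genes downstream of one receptor can saturate at very different ligand doses, so anakinra could cut IL-1β mRNA sharply while a more sensitive gene stayed fully induced. If the claim were that TNFα induces Fas independently of IL-1, that could give a false negative, and blockade would need showing on Fas itself. But this report asks only whether the recipe's 200 ng/ml lowers Fas induction, and that is exactly the concentration being tested. Whether IL-1 is uninvolved or incompletely blocked, unchanged Fas gives the same answer.

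I would therefore run the check as planned. For each of the four donors, set up vehicle and 2.5 ng/ml IL-1β, each with and without 200 ng/ml anakinra. Run them alongside the TNFα wells with the same anakinra lot, medium, order of addition and 24 hour harvest, and compare normalized IL-1β mRNA within each donor.

If anakinra clearly cuts that induction, viability holds, and TNFα induces Fas equally with and without it, report that 200 ng/ml anakinra did not reduce TNFα-induced Fas mRNA under these culture conditions.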